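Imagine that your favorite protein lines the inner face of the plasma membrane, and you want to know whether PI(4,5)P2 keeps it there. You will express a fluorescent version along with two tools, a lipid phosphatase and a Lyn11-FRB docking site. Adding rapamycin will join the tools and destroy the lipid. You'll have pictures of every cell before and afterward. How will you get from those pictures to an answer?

Most of you would call the first picture 100%, add a dead-enzyme control and look for a fall. But for at least one protein in COS-7 cells, expressing that docking site already lowers membrane localization. Your control has the docking site too, and you have just renamed whatever signal remains "100%." You would never notice.

We don't know how general this is, so check your protein. Before rapamycin, image it with and without Lyn11-FRB, keeping expression, total DNA and timing alike, and lipid reporters elsewhere. Take mean membrane intensity over membrane plus cytosol, times one hundred. Do not normalize. Score free EGFP as well, because the closer you start to that floor, the less room you have to fall.

If the score is unchanged and well above the floor, your experiment tests retention over minutes. If it drops, a negative settles nothing. Then leave out the docking site, express constitutively active 5-phosphatase IV for fourteen hours, verify selective depletion with reporters, and judge dependence against inactive enzyme and your protein alone.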